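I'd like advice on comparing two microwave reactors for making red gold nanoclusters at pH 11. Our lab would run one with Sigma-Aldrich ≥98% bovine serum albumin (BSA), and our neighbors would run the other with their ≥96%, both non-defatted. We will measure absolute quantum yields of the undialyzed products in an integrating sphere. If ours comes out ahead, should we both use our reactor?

You would be crediting the reactor with a difference that the protein produces by itself. In this synthesis, ≥96% BSA gives roughly 30% lower quantum yield than ≥98%, and an integrating sphere will faithfully report that loss.

When maximum yield is the goal, use defatted ≥98% BSA plus six equivalents of palmitic acid, added before or immediately after synthesis, for about a quarter more than defatted protein alone. For your reactor comparison, share one bottle of non-defatted ≥98% BSA, use it as supplied, and read both sets on day four.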